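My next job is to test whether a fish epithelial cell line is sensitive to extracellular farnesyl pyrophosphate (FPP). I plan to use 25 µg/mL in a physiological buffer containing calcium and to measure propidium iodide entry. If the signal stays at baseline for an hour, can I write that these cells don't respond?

Ordinarily I'd call a flat trace resistance, but that overlooks the buffer. Mouse mastocytoma cells need calcium for FPP killing, yet can require several times more lipid in physiological buffer than in saline with calcium supplied last. The cause is unsettled, and in fish cells this is only a possibility.

I'll try 0–60 µg/mL in calcium-free saline for ten minutes, add CaCl₂ to 2 mM and watch for an hour, with FPP-free wells checking saline tolerance. Until then, I'll report only that this dose failed in this buffer.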